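An optical reading includes everything in the sample that emits or absorbs at the chosen wavelength. Unless a control reproduces those other contributions, they are booked to the target.

In leaf cells, for example, chloroplasts can give off a green rim of light at the settings used for green fluorescent protein. A tagged protein then seems to sit in the chloroplast envelope, although the light may contain nothing from the tag.

Likewise, dipicolinic acid in bacterial spores is estimated by boiling them and measuring ultraviolet absorbance. Unidentified substances absorb there too, so a mutant with almost none can look normal against a buffer blank. Each preparation needs its own control.

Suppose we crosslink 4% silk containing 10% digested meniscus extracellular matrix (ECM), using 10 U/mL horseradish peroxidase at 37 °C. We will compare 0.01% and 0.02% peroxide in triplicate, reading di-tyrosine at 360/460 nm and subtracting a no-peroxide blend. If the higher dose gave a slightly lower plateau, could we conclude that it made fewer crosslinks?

ECM is the uncounted contributor, like the chloroplasts and the spore material, and the no-peroxide blend is our inadequate blank. Unlike those backgrounds, this one misleads by shrinking. With both reagents, ECM fluorescence declines for about ten minutes, and further at higher peroxide, possibly from oxidative damage. A pre-peroxide baseline also misses this. The lower plateau could reflect lost background, and we might discard a good dose. Before deciding:

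1. Run ECM alone, silk alone and the blend with enzyme at both peroxide doses.
2. Read before peroxide, directly afterwards and at least every five minutes.
3. Zero silk and blends at the start. Zero ECM at its minimum, recording the drop.
4. Plot each blend beside its components' sum. They may differ.
5. Add each dose's ECM drop to its blend plateau as a rough check. If the conclusion changes, report the difference as unresolved.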